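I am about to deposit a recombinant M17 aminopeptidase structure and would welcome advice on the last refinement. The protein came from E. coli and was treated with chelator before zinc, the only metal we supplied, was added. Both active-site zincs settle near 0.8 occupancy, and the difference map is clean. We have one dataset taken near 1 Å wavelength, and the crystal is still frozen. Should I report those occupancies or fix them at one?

A refined occupancy arises when the program scales your chosen atom to match the observed electron density. Zn²⁺ has 28 electrons and Mn²⁺ has 23, so a full manganese site looks like 0.8 zinc. Host manganese can survive chelation at both sites and resist added zinc. Evidence on its frequency is scant, so test your crystal before choosing either option.

First, take an X-ray fluorescence spectrum and inspect 5.90 keV for manganese and 8.64 keV for zinc. Unless you back-soak, the zinc line may come from mother liquor.

Next, measure that crystal at 0.98 and 1.305 Å to straddle the zinc edge, leaving Friedel mates unmerged. Compute anomalous difference maps to equal resolution with your model's phases, using any sulfur peaks to allow for differing noise. At the longer wavelength, zinc drops to about a fifth, whereas manganese grows by about 60 percent.

Growth supports manganese if fluorescence shows it without iron, cobalt, nickel or copper. In that event, replace the atom, restrain Mn–O to 2.15–2.2 Å, and refine occupancies afresh. Without further measurements, call the assignment provisional.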